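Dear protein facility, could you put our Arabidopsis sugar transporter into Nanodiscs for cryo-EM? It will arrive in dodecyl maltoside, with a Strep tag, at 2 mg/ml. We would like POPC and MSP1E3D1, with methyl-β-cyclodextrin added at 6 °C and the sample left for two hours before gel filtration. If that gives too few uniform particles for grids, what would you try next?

Thank you for the details. We would look first at the combination of sudden detergent removal and a chilled sample. Particles that assemble as their solubiliser disappears have only a short time to arrange themselves, and anything that slows their components may leave them badly formed.

This is the probable reason why cyclodextrin gives fewer, less uniform discs in the cold with C12E8, MSP1D1 and DOPC or DOPS: detergent capture outruns lipid exchange. Your detergent, lipid and scaffold all differ, so for your sample it is a suspicion. If it applies, however, you might abandon a perfectly good transporter construct because of ragged particles.

Having POPC above its phase transition does not guarantee good assembly, so we would test brief warmth before a longer wait. We would make empty discs from your materials at 6, 20 and 30 °C, equilibrating each mixture before adding cyclodextrin, and sample at 10, 15 and 120 minutes. If cold is the obstacle, the warmer samples should give taller, narrower peaks at 280 nm.

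We would then try an aliquot of transporter and choose the lowest temperature that gives a sharp peak with activity retained. Our starting candidate is 30 °C for 10–15 minutes, with chilling only after assembly.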